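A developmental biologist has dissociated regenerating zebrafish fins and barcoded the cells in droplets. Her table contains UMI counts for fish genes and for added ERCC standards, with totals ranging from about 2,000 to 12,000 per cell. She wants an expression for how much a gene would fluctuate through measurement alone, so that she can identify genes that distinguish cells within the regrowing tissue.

The natural first move is to fit variance = μ + φμ² to the standards. Yet ERCCs can be considerably noisier than endogenous RNA, so that curve may hide real differences. Discard them and derive the noise from molecule capture.

Suppose all n cells contain a transcript at the same small fraction p. If cell i yields N_i fish molecules, its count k_i is approximately Poisson(N_i p).

Pooling raw counts across depths gives

Var(k) = μ + μ² var(N)/mean(N)²,

where μ is the mean count. Thus even identical cells look overdispersed.

Conditioning on depth removes that term. The fraction k_i/N_i has variance p/N_i, so its squared deviation deserves weight N_i. Estimate p by M = Σk_i/ΣN_i, which uses one degree of freedom. Then

V = ΣN_i(k_i/N_i − M)²/(n − 1)

has expectation p. The baseline is therefore V = M, with nothing left to fit. Select genes whose V/M exceeds a false discovery threshold obtained by repeatedly simulating Poisson(N_i M).

This assumes simple sampling, and experience across laboratories is mixed. She should verify that droplets of homogeneous fin RNA give ratios near one.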